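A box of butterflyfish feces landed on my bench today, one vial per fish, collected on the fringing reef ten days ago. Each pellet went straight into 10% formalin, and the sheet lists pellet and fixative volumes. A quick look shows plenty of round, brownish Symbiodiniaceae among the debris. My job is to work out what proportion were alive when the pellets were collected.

The natural first move is to count intact versus broken cells, on the reasoning that formalin has killed everything and a viability dye would be useless. But a dead cell can keep its shape, so I would probably overestimate the live share. And the dye may well work: symbionts that entered 10% formalin alive reportedly still exclude trypan blue during a short stain, while previously dead ones turn blue. I can use these very vials.

Support for this is slim, so controls come first. I'll take fresh symbionts, heat-kill a portion, and fix healthy, killed and mixed lots. After matching storage as closely as I can, I'll process them like the feces. I need brown healthy cells, blue killed cells and mixtures that return their proportions. I can adjust staining and homogenization against them, and I'll retreat to intactness only if they won't separate.

Then I'll do the following for each vial.

1. I'll homogenize for about five seconds in the fume hood and keep what passes through 120 µm and then 20 µm nylon mesh.
2. I'll add 40 µL of 0.4% trypan blue to 60 µL of filtrate, giving 0.16%, and time five minutes.
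3. I'll make eight hemocytometer counts in brightfield with the 20× objective. I'm looking for round cells of about 6–12 µm with organelles and a prominent pyrenoid or accumulation body, confirmed at higher power.
4. I'll calculate the live fraction as brown/(brown + blue).
5. For live density, I'll multiply the chamber's brown concentration by the fixative dilution and by 5/3 for the stain.

Each fish is one replicate. A vial without symbionts has zero density and no defined fraction. I mustn't call the answer gut survival, since fully digested cells are invisible, and it won't tell me whether the brown cells could have divided.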